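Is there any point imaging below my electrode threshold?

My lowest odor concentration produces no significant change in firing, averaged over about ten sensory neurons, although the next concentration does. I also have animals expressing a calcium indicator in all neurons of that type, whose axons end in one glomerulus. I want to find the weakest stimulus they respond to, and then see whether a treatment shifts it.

Yes, because imaging samples far more neurons. Thirty axons in each of eight animals makes 240, against your ten. The signal-to-noise gain is up to √(240/10), roughly fivefold, which can outweigh optical noise, though correlated firing reduces it.

Treat the labeled glomerulus as one region, average ΔF/F over repeats within animals, and require a signal that beats solvent and rises with dose. Direct evidence is limited, so bracket the threshold yourself.

For the treatment, compare spike dose-response curves as well, since terminal calcium can shift while receptor sensitivity stays put.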